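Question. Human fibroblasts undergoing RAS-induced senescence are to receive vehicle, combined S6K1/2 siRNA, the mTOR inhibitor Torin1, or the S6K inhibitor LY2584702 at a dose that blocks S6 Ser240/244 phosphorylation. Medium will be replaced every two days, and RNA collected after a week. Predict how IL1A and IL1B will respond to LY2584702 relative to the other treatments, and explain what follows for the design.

Model answer. The treatments disturb one pathway in three ways: by removing an enzyme, blocking its upstream regulator, or blocking its catalysis. Such interventions can differ in their downstream effects, and the state of one substrate need not represent every output. Treating lost S6 phosphorylation as equivalent to lost S6K would here inflate the prediction and leave the drug comparison underpowered.

LY2584702 should lower both transcripts only slightly, much less than siRNA or Torin1. This is a known property of the model, whose cause is unresolved. The mismatch also runs the other way, since depleting either kinase alone reduces cytokines with phospho-S6 almost intact.

The design should therefore assume a small fall, say 20% (0.32 cycles), and take its replicate number from the variability of a paired pilot. The siRNA and Torin1 serve as positive controls, and the blot serves only to confirm drug activity.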